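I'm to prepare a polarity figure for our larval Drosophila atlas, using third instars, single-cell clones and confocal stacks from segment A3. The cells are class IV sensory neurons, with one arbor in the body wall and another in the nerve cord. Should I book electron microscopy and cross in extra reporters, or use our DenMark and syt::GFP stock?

I'd be letting one vesicle marker speak for all output. That goes wrong when a target comes in several forms and the marker overlooks one, which then seems absent. In peptidergic interneurons, syt::GFP probably follows mainly dense-core vesicles, so a DenMark-rich arbor can conceal clear-vesicle synapses despite bright puncta elsewhere. There I'd want nsyb::GFP, peptide staining and ultrastructure.

But that mistake requires a dendrite that also makes output synapses. Mine are ordinary, well-polarized sensory neurons, which receive stimuli in the body wall and transmit in the cord.

I'll use the existing stock, trace each clone, and label the DenMark-rich peripheral arbor as input and the syt::GFP-rich central terminals as output.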